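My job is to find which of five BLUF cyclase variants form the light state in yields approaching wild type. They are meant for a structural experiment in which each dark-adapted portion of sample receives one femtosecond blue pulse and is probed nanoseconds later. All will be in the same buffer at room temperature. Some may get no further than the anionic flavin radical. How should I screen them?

Time-resolved infrared is the natural choice, though it means rejecting proteins on their response to a flash. That can mislead when stimulation continues and a long-lived product piles up. A seemingly stalled cyclase, even one with weak difference FTIR, can have near-normal catalytic efficiency under a lamp, probably through accumulation or activity already present in darkness.

Accumulation needs repeated excitation, however, and our samples get one pulse. Molecules that are already lit-like add nothing to the change that pulse produces. Yield per excitation is exactly what I need.

I'll use time-resolved infrared with matched absorbance and pulse energy, compare the 1694 cm⁻¹ light-state band with wild type at the intended delay, and reject variants that show only the 1515 cm⁻¹ radical.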